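A hasty reader might decide that neurons unmarked by the mouse line TgHoxa3-Cre cannot come from hindbrain segments five or six. But the line skips the back of segment six. Neurons from there escape both marking and gene deletion, which also makes mutations look gentler.

Likewise, some human neurons transplanted into mice stop making their fluorescent marker. Electrodes aimed at glowing cells pass them by, possibly underrating the graft's development. Both errors come from mistaking partial reach for complete reach.

**Exercise**

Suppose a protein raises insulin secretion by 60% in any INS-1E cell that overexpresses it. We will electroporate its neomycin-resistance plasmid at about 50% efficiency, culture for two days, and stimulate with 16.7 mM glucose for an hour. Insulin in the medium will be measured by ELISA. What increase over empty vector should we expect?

**Solution**

This tool also reaches only a fraction of its intended population, and the remainder will behave as before. Untransfected cells resemble the undeleted hindbrain neurons. Unlike the dark grafted neurons, they do enter the measurement. Expect about 30%, which understates the protein's effect by half.

Brief selection might recover much of it. Electroporated RBL-2H3 mast cells can go from half to almost 90% positive with 0.6 mg/ml G418 during hours 24 to 48, much faster than stable lines are made. Similar purity here would give about 54%, but that is unproven for INS-1E. Titrate G418 in that window with an EGFP resistance plasmid, measure the live positive fraction, and verify the glucose response. If both are satisfactory, select both groups alike and assay equal viable numbers.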